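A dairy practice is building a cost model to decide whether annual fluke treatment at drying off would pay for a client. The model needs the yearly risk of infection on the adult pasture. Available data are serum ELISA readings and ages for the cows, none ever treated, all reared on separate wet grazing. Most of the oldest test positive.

Let h be the fraction positive at first calving, r the fraction of those remaining positive without reinfection, and a the cumulative probability of adult infection. Assuming independence and that adult infections remain detectable, prevalence is

P = hr + (1 − hr)a.

Limited evidence suggests r stays substantial for years, because a few flukes survive. High P therefore permits a = 0.

Selecting seronegative cows removes hr, so estimate seasonal risk as conversions by housing divided by negatives at turnout, excluding other exposures. Cross-check against old cows: declining antibody levels with scarce eggs suggest persistence, whereas sustained high levels with several shedders suggest reinfection.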